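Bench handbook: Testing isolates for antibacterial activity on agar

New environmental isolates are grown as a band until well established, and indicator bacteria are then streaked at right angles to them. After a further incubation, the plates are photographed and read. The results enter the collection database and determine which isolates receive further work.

1. Swab 0.5 McFarland indicator evenly, making full-length streaks about 2 cm apart with both ends marked. A loop that runs low creates false thinning.
2. Inoculate replicate producer-free plates of identical medium and age. They must grow evenly, because they define normal growth and its variation.
3. **Read every streak to its far end against the controls.** Growth can touch an active producer yet fail farther out, so the adjacent gap alone can give a false negative. Watch particularly for Klebsiella pneumoniae against Streptomyces on ISP7. The frequency in other pairings is unknown.
4. Log each affected stretch's limits from the producer's edge and subtract start from end. Sum absent and impaired growth separately to distinguish complete from partial inhibition.
5. Flag stronger growth near the producer, noting whether it is confluent, since scattered colonies may be resistant variants.
6. Retain flagged isolates and repeat with fresh inoculum, reversing the stroke. Genuine inhibition should stay at roughly the same distance.
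7. Enter "inactive under these conditions" only when the entire streak matches the controls. Recheck older gap-only zeros, which may conceal activity.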